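In mice that lack the type I interferon receptor, at least one isolate of Crimean-Congo hemorrhagic fever virus causes severe but usually survivable disease. In this infection, most animals die when either CD4 or CD8 T cells are depleted, yet depleting both gives better survival than depleting either alone. Doubly depleted mice do not die significantly more often than infected isotype controls, although that does not establish equal survival. If you screen with combined depletion and read only survival, you can dismiss T cells when each subset matters.

Other readouts do reveal their role. Combined depletion worsens and prolongs weight loss and leaves survivors with more viral RNA in liver and spleen at three weeks, despite no clear RNA difference on day 8. One unproven explanation for the survival pattern is that the remaining subset causes lethal damage without its partner. The rival is that singly depleted mice die from virus growing later or in other organs, though that alone would not explain why doubly depleted mice fare better.

By default, design the screen as follows.

1. Run isotype, anti-CD4, anti-CD8 and combined groups from the start, matched for sex, cohort and total antibody dose. This doubles the number of groups and reveals survival effects without explaining them.
2. A workable regimen is 200 µg of depleting antibody intraperitoneally on days −2, +3, +10 and +17 relative to infection. Confirm selective depletion in the affected organ, for example in liver on day 8.
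3. Record survival, weigh daily and measure tissue virus around day 21. Late values describe only survivors, and RNA does not establish that infectious virus persists.
4. Check the pattern in your own model. If a single depletion gives worse survival than the combination, replicate it and judge each subset against the isotype control. If combined depletion is as bad or worse, use the single groups to see whether one subset dominates or the two compensate.

Results differ between labs and models. In wild-type mice given a rarely lethal, mouse-adapted form of this virus, no depletion clearly changes survival, and combined depletion impairs clearance most. In at least one Ebola model and one SARS-CoV-2 vaccine model, combined depletion harms survival most. Elsewhere, allow for either pattern and keep all four groups. If only weight or clearance changes, pursue a T-cell role in recovery. Dismiss T cells only when confidence intervals exclude worthwhile effects on survival, weight and late clearance.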